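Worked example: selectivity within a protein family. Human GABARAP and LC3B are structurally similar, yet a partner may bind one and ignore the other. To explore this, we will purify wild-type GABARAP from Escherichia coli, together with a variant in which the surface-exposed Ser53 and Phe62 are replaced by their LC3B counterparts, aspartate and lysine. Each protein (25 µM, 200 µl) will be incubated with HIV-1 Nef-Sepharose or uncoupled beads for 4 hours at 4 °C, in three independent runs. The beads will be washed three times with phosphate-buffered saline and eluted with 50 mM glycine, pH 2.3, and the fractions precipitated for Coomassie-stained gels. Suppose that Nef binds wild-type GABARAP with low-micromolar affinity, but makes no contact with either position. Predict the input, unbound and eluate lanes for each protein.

A pull-down retains soluble protein through its contacts with an immobilised partner. Free protein leaves in the supernatant and washes, and acid then releases what remains bound. A substitution changes the outcome if it disturbs the interface or the fold supporting it. Neither position touches Nef here, and surface residues borrowed from a protein with the same fold are unlikely to unfold GABARAP, so the variant should keep a similar affinity.

Each incubation contains 5 nmol of protein, or roughly 70 µg. At 25 µM, it is above the dissociation constant and should occupy much of the accessible Nef. Washing will remove some of both proteins, but retaining even 1% leaves about 0.7 µg, enough to see with Coomassie.

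The input lanes will therefore show equally strong bands at about 14 kDa for wild type and variant. Both unbound lanes from Nef-Sepharose should still contain that band, reduced to a similar extent according to how much active Nef the beads carry. Both Nef-Sepharose eluates should show a clear 14 kDa band of comparable intensity across the three runs. With uncoupled beads, nearly all of each protein will be in the unbound fraction, and the eluates should be essentially blank.

The variant thus behaves like wild type, and any preference of Nef for GABARAP over LC3B would have to be explained by other differences between them.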